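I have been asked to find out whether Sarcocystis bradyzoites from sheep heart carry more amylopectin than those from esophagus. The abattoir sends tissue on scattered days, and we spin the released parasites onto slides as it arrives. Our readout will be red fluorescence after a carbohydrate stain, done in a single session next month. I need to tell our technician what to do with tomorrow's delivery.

These parasites pack their reserve into starch-like grains that do not dissolve in water. That removes my reason for reaching for alcohol, which would be to stop something soluble, such as glycogen, from washing out. Alcohol could also cost me signal. In Toxoplasma cysts, methanol fixation with storage at −20 °C dulls periodic acid–Schiff fluorescence, although relative patterns persist.

I will ask for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), followed by storage in PBS at 4 °C, for both tissues. If their fixation differed, I could mistake a processing effect for an organ difference.

I am borrowing qualitative evidence from another parasite, so I should check it. I will give spare slides from tomorrow's preparation the methanol treatment, stain them beside the others and image both at one exposure. Their intensities will stay out of the organ comparison. I also need briefly stored and long-stored slides from one preparation, since the shelf life in buffer is unknown. Finally, amyloglucosidase digestion should remove most of the fluorescence if I am really measuring the storage glucan.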